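A plant biologist would naturally assume that an inducible gene does nothing until induced. But I read that an estradiol-controlled gene for auxin production can leak enough to promote callus growth unaided. The solvent control is then already receiving a dose, and comparisons against it understate the benefit.

An immunologist might place similar faith in TN6, a mutant of the chaperone TAPBPR that cannot bind folded MHC-I immune proteins. Made in excess, it still restores their surface display in cells missing the chaperone tapasin, probably by helping freshly made molecules.

I see no common mechanism, only a common mistake: something handicapped is entered in the calculation as zero.

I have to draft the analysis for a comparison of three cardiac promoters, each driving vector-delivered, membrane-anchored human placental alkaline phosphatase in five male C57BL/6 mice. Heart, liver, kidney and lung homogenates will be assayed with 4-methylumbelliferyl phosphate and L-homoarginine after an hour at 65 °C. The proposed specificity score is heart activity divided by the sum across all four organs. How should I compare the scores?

What is being entered as zero here? It is the native phosphatase, handicapped by heat and inhibitor as the gene was by withholding inducer and the chaperone by mutation. Any remainder outside the heart swells my denominator. Every promoter would look less specific, and the weakest would suffer most, so I might rank strength while believing that I was ranking specificity.

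The term to distrust is kidney, where endogenous activity in mice can stay high despite both treatments. Before choosing a statistical test, I'll request several vehicle-treated mice, processed in the same runs, and stained portions of every organ. I'll calculate net activity per milligram of protein as treated minus vehicle, with confidence intervals. A high kidney value will be treated as probable background, entering the score only if its excess is corroborated by staining or reporter mRNA. If vehicle kidneys read just as high and staining is negative, I'll drop kidney from all three scores and state the reason.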